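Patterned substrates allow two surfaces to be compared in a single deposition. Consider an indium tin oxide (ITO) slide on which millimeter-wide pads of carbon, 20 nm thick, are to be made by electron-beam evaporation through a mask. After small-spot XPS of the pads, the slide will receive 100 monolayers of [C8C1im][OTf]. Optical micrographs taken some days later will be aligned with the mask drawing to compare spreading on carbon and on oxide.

Data of this kind arise by assigning each patch of liquid to whichever material was there before dosing. The assignment fails if the carbon moves. With this liquid and dose, carbon detaches at the coating's edge, leaving droplets on formerly coated ground. The mask drawing and initial XPS would both call that ground carbon. Away from edges, the liquid spreads completely, and treating the surface as carbon remains reasonable.

Detachment has been seen by SEM but neither quantified nor explained, so the border to exclude must be found on the actual slide. Examine pad edges and any interior gaps by high-magnification SEM. Compare them with dosed bare ITO and with an undosed patterned slide handled identically, looking for oxide texture and small droplets. Confirm doubtful boundaries by AFM step height.

If the undosed pads also have openings, improve the coating or handling. If only dosed pads have interior openings, reduce the dose and image again. Measure spreading on carbon only in intact pad interiors, and compare it with ITO at the same dose.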